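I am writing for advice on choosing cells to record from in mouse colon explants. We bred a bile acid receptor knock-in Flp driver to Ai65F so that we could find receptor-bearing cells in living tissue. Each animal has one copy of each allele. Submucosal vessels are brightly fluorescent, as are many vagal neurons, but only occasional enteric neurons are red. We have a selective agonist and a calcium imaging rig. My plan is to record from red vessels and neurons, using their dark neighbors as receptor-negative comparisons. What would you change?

I would establish what red and dark mean before recording. Ai65F can produce tdTomato in gut, bladder and tracheal vessels with no driver present, so your brightest targets are probably background. The first two steps matter most.

1. Collect colon, vagal ganglia and any other tissue you will describe from mice with one reporter copy and no Flp. Prepare and image them identically. Each organ needs its own control because background differs between organs.

2. Compare genotypes one cell type at a time. Neurons may need Flp even where the vessels beside them do not. Support for the vascular background is qualitative and its cause is unknown, so if matched vessels are dark, follow up your signal as driver-dependent.

3. Drop cell types labeled in both genotypes from your target list, and state why. Vessels might still carry the receptor, but you would need something independent, such as in situ hybridization, to show it.

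4. Reserve developmental explanations for labeling that requires Flp. A red cell without adult transcript could otherwise reflect either past expression or leak.

5. Apply the agonist to red and dark neurons from each tissue. Red responders divided by all red cells tested gives predictive value. Red responders divided by all responders gives sensitivity, provided you sample whole fields without favoring red cells. Most red cells can respond even while most responders are dark, and good vagal performance guarantees nothing in the colon.

6. If labeling remains sparse, confirm any results from cultured cells in freshly isolated, intact tissue, and cross the driver to a second reporter. Equally sparse labeling points to the driver, perhaps because weakly expressing cells make too little Flp. Breeding it to homozygosity might help, but that remedy is untested.

Unless sensitivity in the colon proves high, dark neighbors cannot serve as your receptor-negative group.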